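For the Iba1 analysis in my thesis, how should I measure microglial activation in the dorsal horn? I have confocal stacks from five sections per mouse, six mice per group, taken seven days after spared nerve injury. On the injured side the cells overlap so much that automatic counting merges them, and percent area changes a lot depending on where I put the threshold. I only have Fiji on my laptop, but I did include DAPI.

I would make microglial density your main measure, counting DAPI nuclei inside Iba1-positive cell bodies by hand. Nuclei stay distinct where processes tangle, and 60 sections is manageable with Fiji's Cell Counter.

Code the filenames first, and use matched levels within L4 to L5. Outline laminae I to III with Iba1 hidden, so the bright patch doesn't steer you, and save the outlines in the ROI Manager. Scroll through the slices rather than counting on a projection, which can put a neuron's nucleus under a microglial process. Use the same depth throughout, perhaps 15 µm with good antibody penetration, and exclude nuclei touching the top plane. Count both sides and report cells per cubic millimetre.

Keep percent area as a secondary measure. Make maximum projections of equal depth, subtract background identically (a rolling ball of about 50 pixels is a reasonable start), and apply one threshold, chosen on a few control images, to everything. Then repeat at thresholds 20% higher and lower. The absolute values will move, but what matters is whether the group difference holds. This assumes identical confocal settings. If they varied, set each threshold at a fixed number of standard deviations, say three, above that image's tissue background.

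If counting proves too slow, background-corrected mean intensity on sum projections needs no threshold, though it mixes cell number with Iba1 expression and requires matched, unsaturated images. For morphology, trace around 20 systematically sampled cell bodies per side per mouse. Skip Sholl and skeleton analysis, because the cells you could isolate would be unrepresentative.

Average the five sections so that n is six per group, then run a two-way ANOVA with side as the repeated factor. In the thesis, call the result microgliosis, since Iba1 alone doesn't establish what the cells are doing.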